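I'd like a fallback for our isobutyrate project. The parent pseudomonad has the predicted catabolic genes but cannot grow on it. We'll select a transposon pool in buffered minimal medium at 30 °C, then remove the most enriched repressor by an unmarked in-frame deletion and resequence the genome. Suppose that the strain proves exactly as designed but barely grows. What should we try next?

A faulty construct is most people's first thought, but your resequencing would exclude it.

Consider instead that the gene was chosen for outdoing non-growers, among mutants with one lesion each. Very little growth is needed to excel in that company, and joint effects are invisible. Your strain could be faithfully reproducing a weak winner, so abandoning the deletion might waste half the answer. If another repressor is involved, it probably holds down a different stretch of the pathway.

Go back to every regulator with fitness above 1 and a t-score above 4. Screen butyrate, isovalerate and glucose, and prefer a candidate enriched strongly on the related acids only, beside an operon that could supply complementary steps. Delete it in both the parent and your first mutant, without requiring it to work alone. Better still, build all three strains in round one. Support for this is limited to one pair, so let replicated curves against the wild type decide, including curves on the related acids to catch trade-offs.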